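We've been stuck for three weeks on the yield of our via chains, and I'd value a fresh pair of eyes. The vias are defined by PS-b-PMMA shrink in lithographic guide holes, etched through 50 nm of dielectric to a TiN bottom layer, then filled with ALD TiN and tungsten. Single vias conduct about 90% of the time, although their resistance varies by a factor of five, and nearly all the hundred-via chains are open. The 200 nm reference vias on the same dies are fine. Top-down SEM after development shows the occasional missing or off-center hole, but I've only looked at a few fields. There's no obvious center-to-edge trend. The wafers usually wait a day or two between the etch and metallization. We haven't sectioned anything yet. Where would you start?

I'd start with cross sections, because my best bet is incomplete opening at the via bottoms. The chains don't need a separate explanation: at 90% per via, only about 3 in 100,000 would conduct. You need roughly 99.9% per via for 90% chain yield.

These are the suspects, in order:

- Variable PS residue under the cylinders could delay or block the etch, giving both opens and undersized contacts while looking fine from above. If your guides are carbon on oxide, it can be tens of nanometers thick, because a styrene-rich brush can leave the walls PS-wetting while the floor takes a PMMA layer with PS piled above it. Section a developed, unetched sample to check. Lengthen the breakthrough etch as far as the mask allows, then tune the fill and floor brush.
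- The dielectric etch may taper or stop in such narrow holes, even though it clears at 200 nm. Try 30 to 50% more time or a less polymerizing recipe.
- Fluorocarbon residue and oxidized TiN could be adding a barrier, which small contacts tolerate poorly. Use a TiN-compatible post-etch clean, cut the wait to a few hours, and add an in situ preclean if available.
- Missing or misplaced holes may account for some opens. Count at least a thousand, and if defects approach 10%, move this to the top and adjust guide diameter and fill.
- The metal may be pinching off, which would show as voids and call for a thinner liner or more conformal tungsten nucleation.

Have FIB lamellae cut through an open, a high-resistance and a good single via, plus part of a chain, using voltage contrast to find the break. Use TEM, since SEM can miss a thin barrier. Widely varying etch depths suggest PS residue, consistent tapering suggests the etch, and a fully landed via with an oxygen- or fluorine-rich layer suggests the interface. While you wait, take I-V curves, as nonlinearity or sudden breakdown into conduction indicates a thin insulating layer.

For the next lot, split standard and longer breakthrough against standard and longer dielectric etch, metallizing promptly with one delayed control. Score it on single vias and short chains, because the long chains will hide early improvements.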